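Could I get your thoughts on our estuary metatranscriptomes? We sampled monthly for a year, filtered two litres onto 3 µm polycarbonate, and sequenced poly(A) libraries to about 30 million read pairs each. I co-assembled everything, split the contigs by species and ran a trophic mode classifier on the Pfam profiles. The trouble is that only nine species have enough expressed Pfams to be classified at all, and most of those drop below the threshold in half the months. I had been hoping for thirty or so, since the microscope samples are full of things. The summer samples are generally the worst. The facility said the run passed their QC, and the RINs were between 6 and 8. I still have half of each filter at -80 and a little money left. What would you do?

My best bet is that your reads are spread across too many organisms, with much of the summer sequencing going to copepods and other animals, since you mention no prescreen. Nine classifiable species is not unusual at this depth, and thirty every month is probably unrealistic. I would spend nothing until you have tallied, for each month, the fractions of reads that are rRNA, animal, unassigned and assigned to protist species.

If plenty are protistan but stop at genus or family, you are losing them in the species split, because many estuarine taxa lack close references. Annotate against EukProt or MarFERReT with animal references included, and bin by genus. This is free and could be your biggest gain, although genera with mixed trophic modes need caution. Check too that you count Pfams after mapping each month back to the full co-assembly. Gaps in a reference look like unexpressed genes and can change the calls, so before reporting a seasonal switch, check that it holds with a second database and fits the bin's photosynthesis and digestion gene expression.

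If animals or one blooming species dominate, more sequencing will mostly buy more of them, and re-extracting the other filter halves will not change that. If rRNA exceeds roughly 30%, those halves are worth using for new libraries with two rounds of poly(A) selection. Your RINs are reasonable for field samples, so degradation is a less likely explanation.

To decide whether depth will help, subsample to 25, 50 and 75% of the reads and plot Pfams detected per bin. If the near misses are still climbing, resequence the existing libraries for the most useful months to around 100 million pairs. If the curves are flat and duplication is high, the libraries are exhausted and you need new ones from more RNA.

Failing that, pool adjacent months and report seasonal calls. Keep the threshold, since sparse profiles give unreliable predictions. Compare your bins with the microscope list to see which abundant taxa are missing, and next time prescreen at 100 to 200 µm, accepting some loss of chains and large cells.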